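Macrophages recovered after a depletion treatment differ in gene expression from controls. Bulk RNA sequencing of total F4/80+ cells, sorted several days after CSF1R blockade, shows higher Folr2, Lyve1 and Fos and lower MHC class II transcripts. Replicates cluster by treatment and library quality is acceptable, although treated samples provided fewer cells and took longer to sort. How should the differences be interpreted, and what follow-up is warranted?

The likeliest explanation is a change in which macrophages you sorted, with a handling artefact on top. Higher Folr2 and Lyve1 with lower MHC class II fits preferential survival of the perivascular-type subset. Brief CSF1R blockade can deplete subsets unequally, but sparing varies between labs even in the same tissue, so check it for your regimen. Fos is readily induced by digestion and handling, so the longer sorts could explain it. Altered expression within surviving or repopulating cells remains possible, but bulk data cannot separate these effects, and clustering by treatment does not help because sort time differed with treatment.

First, check whether whole programmes move together: Mrc1, Cd163 and Timd4 for subset composition, and Jun, Egr1, Atf3 and Hspa1a for stress. Plot the stress genes against sort duration within each group.

Then run flow cytometry for CD64, F4/80, FOLR2, LYVE1 and MHC class II, with counting beads to obtain cells per organ. Stable FOLR2+ numbers with loss of MHC class II-high cells would support selective survival, while increased numbers would suggest expansion or conversion. Both subsets may also have fallen, with FOLR2+ cells gaining share only because they fell less. Confirm this in sections, which avoids extraction bias.

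To test for changes within cells, sequence matched subsets or use single-cell RNA sequencing. Budget mice for heavy loss of both subsets until you have counts, since either could limit yield. Alternate treated and control samples, match cell numbers and time on ice, and sort directly into lysis buffer. Adding actinomycin D during digestion limits Fos induction. Until then, report the result as a difference in the recovered F4/80+ pool.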